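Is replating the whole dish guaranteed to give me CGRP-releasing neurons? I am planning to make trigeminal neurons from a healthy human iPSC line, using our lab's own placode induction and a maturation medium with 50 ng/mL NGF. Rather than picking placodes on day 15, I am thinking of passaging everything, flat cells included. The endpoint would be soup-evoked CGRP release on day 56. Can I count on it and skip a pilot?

No, it is not guaranteed in your setup, although it is the right default. Picked placodes largely lose CGRP and mature into non-peptidergic neurons. Replating everything prevents this across several healthy lines, but that is established for only one induction and one medium, which has no added NGF. Your induction could produce different flat cells, and your growth factors could change the need for them.

Make the first differentiation your pilot. On day 15, prepare one arm from the whole culture and another from picked placodes. Dissociate both with Accutase, seed both on Matrigel at 200,000 cells/cm², and feed them identically. Check CGRP and TUJ1 staining a week or two later. On day 56, compare release per neuron after 24 hours of soup or vehicle, with four hours of 80 mM KCl as the positive control and any forskolin matched.

Should both arms fail, troubleshoot the induction and ELISA. Should both keep CGRP and respond, use whichever is convenient. If only the whole culture succeeds, scale that up and leave it mixed.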